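When does finding nothing mean that there was nothing to find?

In PCR tests of gene copy number, a copy with a variant under the primer may never amplify. The result is a convincing whole number, one too low, and it takes independent primer sites or probes to expose it.

In sequencing surveys of plant transposons, one end of a real insertion may yield no reads, probably because its surroundings hinder amplification or alignment. Demanding both ends discards it. Each method confuses being hard to recover with being absent.

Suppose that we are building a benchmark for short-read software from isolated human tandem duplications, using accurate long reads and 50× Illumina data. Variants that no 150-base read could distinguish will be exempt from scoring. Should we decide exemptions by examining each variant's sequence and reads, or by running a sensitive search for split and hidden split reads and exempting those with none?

The parts line up as follows.

| Case | Poorly recovered item | False conclusion |
|---|---|---|
| Copy number | Mismatched copy | There is one copy fewer |
| Transposons | One insertion end | The insertion is spurious |
| Benchmark | Junction fragment | The junction matches the reference |

The search would exempt too much, treating a weakness of this dataset as a limit of read length. The size of the error is particular to human Illumina data: about three quarters of unsupported duplications have distinguishable junctions, with very few correct reads across them. Poor sequencing is probably responsible, but there is no identified primer fault to repair.

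Take the first route, and make both measurements.

- Assemble each allele accurately from long reads, with 2 kb flanks.
- Calculate the fraction of 150-base breakpoint windows that score better against the reference with the duplication than without it.
- Count real reads crossing that allele's breakpoint without mismatches or indels.

Label fractions below 0.3 poorly distinguishable, but exempt only variants whose fraction is zero. Keep variants scoring at least 0.5, flagging those with under five error-free reads as probably poorly sequenced.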